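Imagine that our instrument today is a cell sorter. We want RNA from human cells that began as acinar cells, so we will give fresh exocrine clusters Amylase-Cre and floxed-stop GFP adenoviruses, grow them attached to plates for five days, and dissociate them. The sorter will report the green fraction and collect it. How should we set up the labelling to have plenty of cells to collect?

Most of you would put cells and virus in the incubator. Yet a night at 37°C labels fewer of these cells than a night at 4°C, when both are followed by warm plating. A sorter can only collect what you have labelled.

So add both viruses, each at a multiplicity of one hundred, and refrigerate until morning. Wash, plate at once, and give the cultures their five days at 37°C. Without that rewarming you would see barely any GFP. Carry a reporter-only sample along, and deal with any leak before you sort. Plan around a labelled share approaching one third, before losses in handling, and remember that these cells will be duct-like by then.

Why should chilling help? We know it preserves amylase RNA and protein. Perhaps it postpones shutdown of the promoter, letting more cells make Cre as they warm. But warm clusters also compact into spheres, so access for the virus could be the answer. You can leave that question open and still choose correctly: transduce cold overnight, culture warm, and then sort.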